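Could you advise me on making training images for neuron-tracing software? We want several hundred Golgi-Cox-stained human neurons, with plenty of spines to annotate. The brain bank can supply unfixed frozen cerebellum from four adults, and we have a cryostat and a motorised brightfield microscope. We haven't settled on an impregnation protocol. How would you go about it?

Your material will spend a long time in processing before all of it is stabilised. Fragile things decay in such intervals, and what remains can look convincingly normal. Drug analysts meet this when a metabolite goes missing from extensively processed plasma. It probably breaks down into another expected metabolite, so nothing in the profile looks wrong.

Your fragile things are neurons and their spines, exposed to the tissue's own enzymes once it thaws. A standard warm protocol would give you a few smooth-looking cells, and your software would learn that human dendrites look like that.

Unfixed, thawed brain digests itself during warm Golgi-Cox impregnation. Expect only about a quarter as many neurons at room temperature as near 0 °C. Chill the solution first, immerse 3 mm slabs as soon as they can be cut, and keep the sealed jars in ice water in darkness. Renew with cold solution after a day and then roughly weekly. Allow 30 days, because spines fill slowly in the cold. You'll give up some distant dendrite for many more cells and spines to annotate.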